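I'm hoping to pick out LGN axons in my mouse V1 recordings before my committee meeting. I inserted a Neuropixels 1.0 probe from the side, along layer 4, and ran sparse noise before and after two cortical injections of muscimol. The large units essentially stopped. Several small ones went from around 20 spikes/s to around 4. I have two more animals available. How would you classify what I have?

The natural first pass is to call everything that dropped steeply cortical, which would include your small units. Yet LGN axons can slow by about 80% when muscimol is put in cortex. Yours retain 4/20, or 0.2, and if the stopped cells are right beside them, they are good candidates.

Check that proximity first, and make sure their waveforms held steady through both injections. Repeat the after-to-before calculation for any small or multipeaked clusters you discarded.

Next, plot each candidate's mean raw waveform across channels, saturating the scale around 5 µV. An initial fast spike should give way to a second peak that persists for over 1 ms on more than 10 channels. Present those units as putative axons and the other survivors as unresolved, because no ratio rules out a partly inhibited local cell.

In your remaining animals, inject tetrodotoxin into LGN (100 nL, 100 µM) after muscimol. Loss of the leftover spikes confirms thalamic origin. Not every lab sees the same suppression, so this also checks whether the pattern holds in your hands.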